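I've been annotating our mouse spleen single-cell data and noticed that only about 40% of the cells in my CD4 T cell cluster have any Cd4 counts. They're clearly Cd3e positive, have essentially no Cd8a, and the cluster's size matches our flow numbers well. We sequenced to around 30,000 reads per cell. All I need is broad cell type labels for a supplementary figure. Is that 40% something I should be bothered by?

No, 40% is normal. Cd4 mRNA is modestly expressed, and droplet methods capture only a fraction of each cell's transcripts, so many true CD4 T cells show zero counts at 30,000 reads per cell even though they stain brightly by flow. Clear Cd3e, essentially no Cd8a and a cluster size matching your flow data are ample evidence for a broad label.

Label the whole cluster "CD4 T cells", including the cells without Cd4 counts. There is no need for deeper sequencing or imputation.

For the supplementary figure, I'd use a dot plot of Cd3e, Cd4, Cd8a and Cd8b1 alongside your other lineage markers. It shows both the fraction of positive cells and the average expression, so the Cd4 enrichment will be clearer than on a speckled UMAP.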